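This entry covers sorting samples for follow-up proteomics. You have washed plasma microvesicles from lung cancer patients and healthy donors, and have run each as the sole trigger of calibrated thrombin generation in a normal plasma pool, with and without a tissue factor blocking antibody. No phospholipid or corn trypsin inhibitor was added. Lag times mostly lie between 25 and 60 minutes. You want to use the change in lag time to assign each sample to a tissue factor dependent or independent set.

**Likely problem.** These lag times are too unreliable to subtract. Beyond about 20 minutes, duplicates can differ by a third or more, enough to mimic or conceal an antibody effect. Many curves may also be unfinished, giving exaggerated peaks and no endogenous thrombin potential.

**Cause.** Tissue factor pathway inhibitor (TFPI) in the pool damps the faint vesicle trigger. Leaving out corn trypsin inhibitor and phospholipid does not overcome this. Keeping only the fast samples would remove the low end of your range.

**Remedy.** Repeat the measurements with TFPI blocked before assigning any sample.

1. Obtain plasma in citrate tubes selected for low contact activation, for example Sarstedt Monovette 0.106 M, so that blanks remain flat. Reject the first tube of each draw, and test any substitute brand.
2. Centrifuge for 15 minutes at 2,000 g and room temperature. Pool the plasma, centrifuge again and keep aliquots at −80°C.
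3. Treat thawed plasma with inhibitory anti-human TFPI antibodies at 37°C for 15 minutes. This is the decisive change. Begin at 100 µg/mL and adjust using weak samples and blanks.
4. Preincubate one portion of each vesicle sample with the tissue factor antibody and another with a control antibody. Include a known tissue factor positive preparation.
5. Load duplicates with 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline containing 0.5% albumin. Use treated plasma for calibration, and keep both omissions.
6. Allow 10 minutes of warming, start with calcium and fluorogenic substrate, and measure for 90 minutes.
7. Call a sample dependent when the tissue factor antibody lengthens its lag clearly beyond duplicate scatter, provided the positive control responds.

**Verification.** This approach has little validation, especially the tube choice. Confirm that treated blanks are flat, healthy-donor curves finish and lag duplicates agree to roughly 10%. The assignments describe isolated vesicles and do not predict a patient's thrombosis.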